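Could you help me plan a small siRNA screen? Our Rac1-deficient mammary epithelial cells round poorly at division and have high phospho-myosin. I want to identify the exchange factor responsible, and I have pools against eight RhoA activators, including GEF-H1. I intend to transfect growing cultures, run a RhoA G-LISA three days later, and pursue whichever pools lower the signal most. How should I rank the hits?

First find the condition in which there is an excess to remove. Without Rac1, RhoA can rise specifically in G2. A mixed culture dilutes that rise, so your ranking could favor factors that maintain baseline activity.

Compare mutant and control cells in three states: asynchronous with vehicle, at G1/S after a double 2 mM thymidine block, and in G2 after 16–20 hours of approximately 9 µM RO-3306. Support for G2 comes from one cell model, so let this comparison choose your screening phase.

If the gap appears in G2, time each knockdown to end with that arrest. Check DNA content for every pool, since a knockdown that keeps cells from reaching G2 could imitate a hit. Lyse on ice with no recovery period, and load equal protein.

Rank pools by how closely they return mutant G2 activity to the control G2 level across at least three independent experiments, using nontargeting siRNA in both reference samples. Then ask whether the leaders also lower myosin phosphorylation and restore rounding in cells that were never arrested.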